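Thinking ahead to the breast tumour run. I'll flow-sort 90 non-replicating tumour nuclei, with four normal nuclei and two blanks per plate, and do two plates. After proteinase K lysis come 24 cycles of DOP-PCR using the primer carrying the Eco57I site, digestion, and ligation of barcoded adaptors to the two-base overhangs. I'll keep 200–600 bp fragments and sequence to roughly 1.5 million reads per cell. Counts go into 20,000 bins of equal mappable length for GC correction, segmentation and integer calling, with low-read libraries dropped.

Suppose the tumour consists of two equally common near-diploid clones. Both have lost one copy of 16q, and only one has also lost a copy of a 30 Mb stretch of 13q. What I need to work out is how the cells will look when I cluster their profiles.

I'll start with the counts. With 1.5 million reads over 20,000 bins, I get 75 per bin, or roughly 40 if filtering removes half. Bins span about 150 kb, so the 13q stretch covers 200. That means roughly 8,000 reads with two copies against 4,000 with one, with counting noise of 1–2%.

Could the modified primer amplify unevenly enough to rival that? It will favour some sites, but each bin averages many amplicons, and the segment averages hundreds of bins. Reproducible bias affects both clones and shows up in the eight normal nuclei. Random bias would have to halve a whole 30 Mb stretch, whereas even 40% independent scatter per bin averages to about 3%.

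Could I run out of distinct molecules? A nucleus supplies only about 6 pg, and Eco57I cuts internal sites every few kilobases, so some fragments will be lost. But even 200,000 independent fragments per cell would leave about 2,000 across a two-copy stretch of this size, which is ample. Those sequence-dependent losses also apply equally to both clones.

I therefore expect two clear tumour clusters of similar size, about 90 cells each if I sort 90 per plate, less dropped libraries. Both will show one copy of 16q, and they will separate on having one or two copies of the 13q segment. The normal nuclei, plus any stromal nuclei sharing the near-diploid gate, will form a flat diploid group. Both clones should appear on both plates, with minor scatter from boundary placement and small spurious calls.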